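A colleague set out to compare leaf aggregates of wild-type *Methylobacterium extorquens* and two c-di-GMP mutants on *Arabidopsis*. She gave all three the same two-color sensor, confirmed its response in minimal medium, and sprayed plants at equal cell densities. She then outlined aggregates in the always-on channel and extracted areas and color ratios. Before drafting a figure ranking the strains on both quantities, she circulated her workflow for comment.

The ranking needs a reference that these images cannot supply, namely how each strain aggregates on leaves without the sensor.

Sharing a plasmid seems to control for its effects, but sensor expression follows c-di-GMP. The strain with the most may be selectively disturbed, forming small, diffuse groups when it would otherwise form the largest. Its ratio would then be unreliable as well. The always-on channel shows those same disturbed cells, and success in medium does not establish normal behavior on a host.

The work should be completed as follows.

1. Make a constitutive-GFP-only version of each strain. Spray GFP and sensor versions onto separate plants at matched densities, and image after the same interval.
2. Allocate most plants to GFP, and draw every area and count in the figure from them. Keep leaves without aggregates in the data.
3. Set each strain's two versions side by side for area, number and compactness. Examine the highest-signal mutant first, since a well-behaved wild type cannot vouch for it.
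4. Where they conflict, add an independent label such as constitutive mCherry to see which construct stands apart.
5. For strains that agree, keep the always-on outlines and report (responsive signal − background)/(always-on signal − background).
6. For the others, say that no reliable leaf measurement was possible. Show readings from medium and spray buffer, identified as indirect.
7. Before attributing a phenotype to elevated c-di-GMP, seek rescue with a heterologous phosphodiesterase relative to empty vector, in sensor-free cells.

This review does not establish that her sensor is harmful. The concern rests on qualitative evidence from a single sensor and strain, and neither its magnitude nor its mechanism is established. If all three strains pass on leaves, she can return to using one construct.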